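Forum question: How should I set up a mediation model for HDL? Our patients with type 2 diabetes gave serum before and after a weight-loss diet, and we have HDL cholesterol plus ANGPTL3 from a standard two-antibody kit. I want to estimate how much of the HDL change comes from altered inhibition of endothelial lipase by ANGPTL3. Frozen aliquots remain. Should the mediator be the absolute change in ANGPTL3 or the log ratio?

Best answer: Remeasure the mediator before choosing its scale. Your hypothesis concerns ANGPTL3 trimers, the form that inhibits endothelial lipase. A kit recognising two different epitopes also detects full-length monomer, which seems to dominate serum even though recombinant calibrators are mostly trimer. Your values probably exceed the trimer concentration more than twofold. A constant factor would only rescale a coefficient, but if dieting shifts the trimer share, you could miss or misattribute an effect.

Start by dividing an N-terminal monoclonal into a biotinylated capture portion and a labelled detection portion. Signal now requires at least two copies of the epitope in one particle, which excludes monomers. Use a wild-type calibrator checked for trimer content by blue native PAGE or mass photometry. For intact trimer, nM equals ng/mL divided by 190.

Next, prove that it is selective. Run a serum pool through Superdex 200 and test the fractions for trimer, total protein and ANGPTL3/8. Trimer should emerge first, with ANGPTL3/8 just behind, while the kit should reveal a bigger overlapping monomer peak and possibly a late fragment. Rerun the pool once with added wild type, which should enlarge the trimer peak, and once with L124A, which cannot trimerise and should enlarge essentially only the second total peak. Identify the monomer by immunoprecipitation and blue native PAGE, since its early elution makes column markers misleading. Also try purified ANGPTL3/8, and correct for cross-reactivity or switch clones.

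Then assay both visits, checking that fasting was comparable, because meals raise ANGPTL3/8 and slightly lower trimers. Model HDL change against trimer change. Present total ANGPTL3, the trimer-to-total ratio in matching units, and ANGPTL3/8 alongside it.

The ratio looks fairly steady in health, but evidence is sparse, so check it at each visit. Remember that monomer inactivity is inferred from mutants in vitro, larger oligomers also give signal, and these concentrations are not validated measures of percentage inhibition in patients.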